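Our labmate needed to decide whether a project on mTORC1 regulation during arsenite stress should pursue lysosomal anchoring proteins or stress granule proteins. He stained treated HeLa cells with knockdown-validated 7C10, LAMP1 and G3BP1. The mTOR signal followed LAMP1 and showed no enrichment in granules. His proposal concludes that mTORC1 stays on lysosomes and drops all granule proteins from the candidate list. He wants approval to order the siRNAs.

The order should wait, because the candidate list may reflect his choice of antibody. Clone 7C10 displays lysosomal mTOR and can overlook mTOR in granules. Passing a knockdown test does not show that it sees every pool.

He should first stain matched coverslips, with and without arsenite, using 7C10 plus LAMP1 on one set and Santa Cruz sc-1549-R plus G3BP1 on another. These two rabbit antibodies must be kept apart. He should then score each against nearby cytoplasm within its marker mask, without ranking the compartments by which antibody is brighter.

Since the project concerns mTORC1, he also needs a pair stained for Raptor. Arsenite moves Raptor off lysosomes and into granules while 7C10 staining persists, so his images do not establish that the complex stayed behind.

If granules show both mTOR and Raptor, granule proteins belong back on the list. The case for antibody selectivity is qualitative and leaves room for cross-reactivity, so he should confirm that mTOR knockdown reduces the granule signal before committing the budget.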